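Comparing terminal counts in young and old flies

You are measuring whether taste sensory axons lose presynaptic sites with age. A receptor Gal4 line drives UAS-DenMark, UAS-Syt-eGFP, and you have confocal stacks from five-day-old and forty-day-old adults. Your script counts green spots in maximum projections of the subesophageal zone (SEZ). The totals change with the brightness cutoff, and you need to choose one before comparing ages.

**Possible problem:** Some spots may not be terminals of your neurons. This reporter can produce green SEZ signal with unrelated drivers. A cutoff chosen from experimental images alone may count that signal in every replicate, even with a very specific driver.

**Remedy:** Derive the cutoff from flies carrying only the reporter.

1. Cross your reporter stock to a strain without Gal4, and collect progeny at both ages.
2. Stain and scan them together with experimental flies, changing no settings.
3. Set the cutoff above the variation among controls at the matching location and age.
4. Map the axons separately with a membrane label. Count spots above the cutoff only where they follow axons in individual slices, because projections superimpose unrelated fibers.
5. If separation is poor, use tagged Bruchpilot-short with its own driverless flies.

**Limits:** Real terminals can lie among the background, so do not exclude the whole SEZ. The artifact rests on qualitative evidence from one laboratory, and its size is unknown. Postpone conclusions about terminal loss until you have checked your stock. If its SEZ is blank, no correction for this is needed.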